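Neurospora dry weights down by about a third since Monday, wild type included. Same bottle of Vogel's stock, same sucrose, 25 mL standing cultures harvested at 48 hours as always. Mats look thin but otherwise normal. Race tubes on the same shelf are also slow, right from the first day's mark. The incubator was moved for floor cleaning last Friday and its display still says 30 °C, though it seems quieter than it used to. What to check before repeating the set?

Check the incubator's circulation fan and the real temperature on that shelf. A quieter cabinet after a move suggests the fan has stopped, which can leave the sensor at 30 °C while your cultures sit several degrees cooler. Race tubes that are slow from the first mark fit that too, and argue against an inoculum or weighing problem.

Hold the door switch closed and see whether a strip of tissue moves at the air outlet. If it doesn't, check the fan setting, then unplug the unit and look for a jammed blade or loose connector. Also make sure the door seals, the cabinet is level and the vents have clearance.

Put a trusted thermometer in a flask of water on your shelf, with others at the top and bottom, and read them after a few hours and again next morning. A logger is better, as it catches overnight dips. If the temperature is off, get the fan repaired, since adjusting the set point will leave gradients.

Meanwhile, run wild type race tubes here and in another verified 30 °C incubator. Normal growth there within a day or two settles it, and you can repeat the set in that one. Only if both are slow would I make fresh medium and start fresh conidia. Keep everything grown since Friday separate from your earlier data.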